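In a tube, monomeric StayGold fluorescent proteins promise to outshine the familiar mNeonGreen. In young zebrafish embryos they are only as bright, or dimmer, for reasons nobody has established. A microscopist who turns down the laser on the strength of the purified protein gets underexposed pictures.

Performance figures describe the material they were measured on, and can flatter anything less favourably placed. Sequencing has its own version of the problem.

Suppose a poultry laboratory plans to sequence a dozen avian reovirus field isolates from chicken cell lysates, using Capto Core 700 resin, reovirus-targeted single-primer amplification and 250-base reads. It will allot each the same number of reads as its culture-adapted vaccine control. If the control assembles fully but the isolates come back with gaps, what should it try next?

The control resembles the protein in the tube, and the isolates the protein in the embryo, though only the logic is shared. The vaccine strain possibly reaches a higher titer, making a leaky cleanup look thorough. Trusting it, the laboratory might blame sound isolates and discard them.

Microscopists can turn the laser back up, but the equivalent here, buying more reads, mostly buys chicken. Field isolates prepared this way typically give just 1–5% viral reads, probably because host RNA too large for the resin to trap travels with the virus. The next move is to deplete host ribosomal RNA before reverse transcription, which usually raises the share above half. Return to the extracted RNA, bind DNA probes to chicken 18S, 28S and mitochondrial RNAs, and digest with RNase H. Clear the probes with DNase I, purify on beads and amplify afresh. Keep that step for every future isolate.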